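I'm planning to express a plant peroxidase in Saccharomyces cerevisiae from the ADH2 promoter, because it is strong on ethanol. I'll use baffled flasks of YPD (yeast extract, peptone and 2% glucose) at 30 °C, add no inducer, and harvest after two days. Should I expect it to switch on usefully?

Best answer: You're relying on behaviour seen after a different growth history, and cells can carry their past into a new task. Melanoma cells that were crowded in culture, for instance, form tumours poorly despite being viable. Such trouble needs a history that actually impairs performance. For ADH2, that is glucose exhaustion in minimal medium, which leaves expression about thirtyfold below the ethanol-grown level and makes SSA1 preferable at 48 hours.

YPD, though, is rich medium, where ADH2 is a well-established choice. Expect repression while glucose lasts, then useful induction as the cells consume their ethanol, with the final yield depending on your protein. Keep ADH2, shake the flasks well, and harvest as planned.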